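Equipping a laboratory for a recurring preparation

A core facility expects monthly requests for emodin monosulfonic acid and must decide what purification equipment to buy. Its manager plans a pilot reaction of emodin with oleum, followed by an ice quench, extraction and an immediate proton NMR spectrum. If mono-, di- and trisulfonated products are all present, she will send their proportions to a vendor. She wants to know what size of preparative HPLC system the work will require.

Equipment should be chosen for the material that will actually reach the column. Fresh crude from emodin and oleum is a poor guide to that material, because its di- and trisulfonated components are short-lived in acetonitrile/hexane. After about three hours at room temperature they have given up their extra sulfonic acid groups, and one monosulfonic acid is left. A quotation based on the earliest spectrum would price a separation that the facility can avoid.

The pilot should therefore include this stir, with proton spectra at the start, after one hour and after three. When the aromatic region shows only the product's three protons, the material goes onto ordinary silica in 10:1 ethyl acetate/ethanol. The yield is roughly three quarters, or about a quarter of a gram per millimole of emodin.

Although this route has not been shown to outperform milder sulfonation, it requires no preparative HPLC. The manager should budget for a silica column, three extra hours and two further spectra per batch, and leave the instrument off the order.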